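Anyone staining brain cultures would expect the lectin IB4, a standard microglial label, to show all microglia. I read that in mixed rat cultures it shows the round, activated ones and can lose the branched ones in background. A treatment that merely changes their state then seems to multiply them.

Pathologists might similarly trust a blank from autometallography, a very sensitive metal stain. Yet mass spectrometry often finds metal in unstained brain sections, probably because the stain develops only certain inorganic deposits. In both cases a subset gets reported as the total.

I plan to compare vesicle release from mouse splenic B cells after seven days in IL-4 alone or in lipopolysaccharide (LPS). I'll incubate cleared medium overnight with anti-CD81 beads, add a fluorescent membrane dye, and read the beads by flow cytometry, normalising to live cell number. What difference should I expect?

My total depends on one capture molecule, and a shift in what particles display would pass for a shift in their number. The beads are my lectin, and IL-4-only vesicles may be my branched cells. I suspect that they will read low and exaggerate any increase with LPS. As the metal stain warns, sensitivity wouldn't guarantee coverage.

On western blots, these IL-4-only vesicles reliably show CD9 but not CD81 or CD63. CD81 becomes strong with LPS, and CD63 with LPS plus IL-4, for reasons unknown. Beads might catch what blots miss, so I'll pilot capture through all three markers in both conditions, with cell-free medium controls. If the ratio between conditions changes with the bead, I can't call it total release. Meanwhile I'll qualify pelleted vesicles by CD9 blot, at 10 µg per lane.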